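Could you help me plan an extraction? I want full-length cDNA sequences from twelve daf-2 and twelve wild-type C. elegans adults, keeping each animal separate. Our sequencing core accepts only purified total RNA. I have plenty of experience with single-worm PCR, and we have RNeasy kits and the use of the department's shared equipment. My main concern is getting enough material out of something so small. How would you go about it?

Most people would borrow the warm detergent and proteinase K digestion from single-worm PCR, but it can seriously degrade RNA, even as a softening step before shearing. You would not notice from the yield. Bead milling alone releases about as much and preserves its length, so skip digestion entirely.

First, rehearse on three pools of around 30 worms, since the settings below are only starting points. Check recovery by fluorometry and aim for an RNA Quality Number of at least 8 by capillary electrophoresis.

For collection, have tubes waiting with 350 µL of RLT, 1% beta-mercaptoethanol and a 5 mm RNase-free steel bead. Confirm that one washed worm enters each, then immediately run the TissueLyser at room temperature for 2 minutes at 20–30 Hz. Reverse the rack and repeat. Spin at full speed for 3 minutes, mix the supernatant 1:1 with 70% ethanol, and column-purify, eluting in the minimum volume.

Include a control pool, and tell the core that single worms are too small for dependable integrity scores. Ask for individual cDNA profiles and gene-body coverage instead.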